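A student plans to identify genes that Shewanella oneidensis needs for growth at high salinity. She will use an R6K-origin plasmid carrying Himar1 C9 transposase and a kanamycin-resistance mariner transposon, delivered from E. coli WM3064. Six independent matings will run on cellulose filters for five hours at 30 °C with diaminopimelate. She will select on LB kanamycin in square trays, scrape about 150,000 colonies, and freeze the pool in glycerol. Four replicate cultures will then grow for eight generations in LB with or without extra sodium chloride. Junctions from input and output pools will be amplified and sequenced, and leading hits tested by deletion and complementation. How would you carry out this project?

Let's imagine we finish with tidy sequencing data and a misleading gene list, and ask where that could have started. Donor carryover is one candidate, because WM3064 carrying the plasmid is also kanamycin resistant. However, it needs diaminopimelate, which is supplied for mating and absent from the selection trays. Residual donor DNA might cost some input reads, but plasmid junctions won't map to the Shewanella genome. The R6K plasmid also cannot replicate without Pir, so resistant colonies should overwhelmingly carry insertions.

Could the library be less diverse than the colony count suggests? Five hours allows a few divisions, so some colonies will be siblings, but six independent matings limit jackpots. With roughly 4,500 genes, 150,000 colonies gives us roughly thirty per gene, leaving room for duplicates. Mariner needs TA sites, which are plentiful at this organism's moderate GC content, although very short genes may be missed.

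Next we might mistake generally slow mutants for salt-sensitive ones. The input pool accounts for losses during plating and freezing, and the plain LB arm reveals ordinary growth defects. Both arms run for eight generations, so slower growth in salt doesn't shorten the selection. A mutant growing at three-quarters of the normal rate would fall roughly fourfold, which should be visible.

Finally, LB supplies osmoprotectants such as glycine betaine, so uptake genes may matter more than synthesis genes. That defines the setting in which the answer holds without making the hits wrong. Insertions can also disturb downstream genes, but deletion and complementation test exactly that.

None of these risks looks large enough to justify a change. I am fairly confident in the design and would carry it out as planned, reading the hits as genes that support growth at high salinity in LB.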